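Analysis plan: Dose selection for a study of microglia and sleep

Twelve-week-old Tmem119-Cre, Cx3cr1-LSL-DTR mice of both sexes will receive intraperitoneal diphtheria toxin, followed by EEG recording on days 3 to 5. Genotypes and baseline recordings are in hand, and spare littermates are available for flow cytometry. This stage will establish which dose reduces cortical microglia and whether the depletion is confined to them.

Lung interstitial macrophage number will be a primary outcome alongside microglial number. These cells express both drivers in adulthood and are removed by roughly a tenth of the dose that reduces microglia. They rebound within about a week, so escalating to a brain response and sampling afterward could falsely suggest specificity.

We will collect brain, lung and any other organ where body-wide expression data show both drivers. Mice will receive 0, 50, 150 or 500 ng once, with toxin-treated receptor-negative littermates as controls. Harvests will fall on days 1, 3, 5 and 7.

Within live CD45-positive lung cells, we will exclude F4/80-positive, CD11c-high alveolar macrophages, whose abundance can conceal the loss. We will then count low-side-scatter cells positive for CD11b, F4/80 and CD64. For each population, depletion equals one minus the ratio of its absolute count to the same-day control mean.

If no dose is selective, the EEG study will include a low-dose arm with verified lung depletion and intact microglia throughout recording. Altered sleep in that arm would argue against a purely microglial cause, although other high-dose effects would remain uncontrolled.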